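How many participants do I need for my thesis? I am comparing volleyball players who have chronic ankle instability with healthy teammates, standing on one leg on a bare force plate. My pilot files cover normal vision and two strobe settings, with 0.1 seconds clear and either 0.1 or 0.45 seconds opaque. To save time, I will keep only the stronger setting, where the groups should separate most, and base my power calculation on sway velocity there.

Reconsider the setting first, because you may be discarding the one that separates your groups. Occlusion equals opaque time divided by cycle time, and frequency is one divided by cycle time. Your options are 50% at 5 Hz and about 82% at 1.8 Hz, so the "stronger" one is darker but slower.

Expect healthy players to worsen about equally under both. Players with instability may worsen most under fast flicker, leaving little group difference under slow flicker. That pattern is tentative, so keep both settings and counterbalance them.

In your pilot files, compute 100 × (condition − baseline) / baseline at each setting, and check whether testing order could explain any difference. Prespecify total or mediolateral velocity.

For 80% power at a two-sided 5% level, you need roughly 16 / d² people per group, where d is the standardized group difference. Halving d by choosing badly quadruples your sample. To power the group-by-setting interaction, which you should test before pooling, calculate d from each player's fast-minus-slow difference. Choose a cautious value, because pilot estimates are noisy.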